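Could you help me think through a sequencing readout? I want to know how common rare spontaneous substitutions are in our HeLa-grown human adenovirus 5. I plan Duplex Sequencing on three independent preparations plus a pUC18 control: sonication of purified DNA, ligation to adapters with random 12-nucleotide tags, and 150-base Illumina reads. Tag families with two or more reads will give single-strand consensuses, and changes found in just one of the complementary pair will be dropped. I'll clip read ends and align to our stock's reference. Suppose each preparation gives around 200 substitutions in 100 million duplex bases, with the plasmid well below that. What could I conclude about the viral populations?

Duplex Sequencing relies on double-stranded DNA whose strands both carry a true mutation. Adenovirus 5 supplies this in a linear genome of about 36 kb. Its terminal protein could obstruct ligation at the genome ends, but sonication provides free ends elsewhere. Polymerase errors from the last replication round may remain as mismatches and be dropped, so the count describes substitutions established in both strands.

Two-read families do give weaker single-strand consensuses, but a false call must also appear as the complementary change in the other strand. At a raw error rate of roughly one in a thousand, four matching errors would occur at around one in a trillion bases or less. Even early PCR errors must coincide across strands. Both fall far below the observed two per million.

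End repair can copy damage into the opposite strand and so defeat that safeguard. However, clipping removes most such sites, and the much lower frequency in identically processed pUC18 argues against a large contribution.

The populations therefore carry about 2 × 10⁻⁶ substitutions per base, or roughly 0.07 per genome, equivalent to one per 14 genomes, reproducibly and above background. This is a standing frequency, shaped by selection and growth history and including noninfectious genomes. A mutation rate would additionally require the number of replication cycles and the diversity of the inoculum.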